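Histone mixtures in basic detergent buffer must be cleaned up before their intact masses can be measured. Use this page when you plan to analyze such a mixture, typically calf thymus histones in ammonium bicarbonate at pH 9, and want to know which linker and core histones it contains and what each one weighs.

1. Choose trichloroacetic acid (TCA), which preserves H1. With calf histones in this buffer, the customary acetone precipitation gives no detectable H1 and extra peaks at +98 Da, although that finding has little replication or measurement behind it.
2. Bring 100 µL of sample to about 25% TCA with 33 µL of 100% (w/v) stock, added drop by drop. Allow 30 minutes on ice for precipitation.
3. Pellet the protein (10,000 g, 10 minutes, 4°C).
4. Wash out the acid with two 500 µL portions of ice-cold acetone, centrifuging after each (16,000 g, 5 minutes, 4°C). Air-dry.
5. Do not treat the resulting ratios as the original ones, since H1 is preferentially recovered.

Is success guaranteed? No. Check that the pellet dissolves and that any starting H1 appears without satellites. To qualify acetone, process half a sample each way and compare gels and intact spectra. If both fail, inspect what they share, including the wash. Until acetone passes that test, follow the TCA steps.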